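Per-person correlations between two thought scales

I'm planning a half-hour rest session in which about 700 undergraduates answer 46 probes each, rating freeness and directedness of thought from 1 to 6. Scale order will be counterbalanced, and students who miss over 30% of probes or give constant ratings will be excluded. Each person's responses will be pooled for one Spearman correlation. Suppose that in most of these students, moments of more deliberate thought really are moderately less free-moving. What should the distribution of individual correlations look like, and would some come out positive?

Let's follow one student through the procedure and ask what else each step does. The probes sample thought, but they also interrupt it about every 40 seconds and may become boring. If freeness drifts up while directedness drifts down, pooling adds a negative association, and if both sink, it adds a positive one. Suppose drift explains a tenth of each scale's variance. It then contributes roughly 0.1 at most, and to cancel a correlation of −0.3 it would need to explain about a quarter of both, in the same direction, across most students. That is unlikely in half an hour, and a real slide from deliberate to freer thought is part of the relationship anyway.

The six-point scales create ties, which Spearman handles, although coarse ratings weaken the correlation a little. The first answer may anchor the second, and counterbalancing spreads any order-specific effect evenly. The exclusions remove undefined correlations and leave at least 33 probes per person. None of these steps should reverse the sign.

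Now let's draw the spread. With about 46 probes, each coefficient has a sampling error of roughly 0.14, somewhat more if neighbouring probes resemble each other. If we take moderate to mean −0.3 and everyone shares that value, around 2 to 3% come out positive by chance. If people also truly differ, with an illustrative standard deviation of 0.2, the total spread becomes about 0.25 and a little over 10% come out positive.

We should therefore expect a broad, single hump centred near −0.3, with a clear majority below zero and a tail crossing it. Some will be positive, roughly 5 to 20% or several dozen to over a hundred students, and a positive coefficient alone will not show that a person's true relationship is reversed.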